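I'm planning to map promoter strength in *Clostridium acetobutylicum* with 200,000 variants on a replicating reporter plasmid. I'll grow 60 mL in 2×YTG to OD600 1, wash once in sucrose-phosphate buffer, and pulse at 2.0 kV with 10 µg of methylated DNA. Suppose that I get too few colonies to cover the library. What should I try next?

Start with when you collect the cells. You need a great many independent uptake events from a culture that is well along in its growth. Waiting gives more cells, but their readiness to accept DNA can fall as the culture ages, for reasons that haven't been established.

Your harvest at OD600 1 may give only about 20,000 transformants per pulse. Most promoters would never be measured, and you might blame a perfectly good library.

Try harvesting at OD600 0.2–0.25, with about five times as much culture to make up the numbers. Spin down 320 mL, wash twice in ice-cold anaerobic buffer, and resuspend in 1.6 mL. Add DMSO to 10%, pulse 590 µL as planned, and allow at least four hours of recovery. Together these changes can raise yield a thousandfold or more, but other labs' results are mixed. Before spending the library, compare early and late harvests using one methylated replicating plasmid, with equal final cell concentrations and recovery times, and scale up from the better one.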